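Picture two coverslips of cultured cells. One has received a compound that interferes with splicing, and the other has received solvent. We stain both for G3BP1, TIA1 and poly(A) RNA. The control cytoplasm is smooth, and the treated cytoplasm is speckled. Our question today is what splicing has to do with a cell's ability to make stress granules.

Those speckles could be something else. Madrasin produces puncta with all three labels, yet they lack eIF3b, eIF4B and RPS6 and withstand cycloheximide and ISRIB. Run those five tests beside canonical granules, and weigh them together.

Now, how would you detect a decrease from that smooth control? You couldn't. So repeat both conditions with and without 0.25 mM arsenite for the last half hour, and count positive cells. Controls fill with granules, while cells under sustained splicing inhibition make very few. The effect runs opposite to your first impression.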